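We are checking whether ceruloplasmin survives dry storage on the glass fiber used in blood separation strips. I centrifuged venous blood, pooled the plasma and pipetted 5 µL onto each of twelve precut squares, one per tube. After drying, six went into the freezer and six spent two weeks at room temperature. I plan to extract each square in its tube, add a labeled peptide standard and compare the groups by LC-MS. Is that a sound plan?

Yes, go ahead as planned. Sampling position matters when whole blood separates by flowing along a glass-fiber strip and only part of the plasma zone is cut out. In that case, the band beside the red cells yields much more protein per area than the rest, so converting area to volume can mislead you. Your plasma was separated in a centrifuge, and each square holds a measured volume that you will extract whole. There is no red-cell boundary, and wherever the protein settled within a square, it all enters the extraction. Trimming would only throw away part of a known aliquot.

Extract and digest all twelve squares in one batch, with equal buffer volumes and equal amounts of standard, and inject them in random order. Calculate the ceruloplasmin recovered from the ratio of native to labeled peptide, then divide by 5 µL to get a concentration. Report the room-temperature mean as a percentage of the frozen mean, with a confidence interval, and compare it with the loss you are prepared to accept.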